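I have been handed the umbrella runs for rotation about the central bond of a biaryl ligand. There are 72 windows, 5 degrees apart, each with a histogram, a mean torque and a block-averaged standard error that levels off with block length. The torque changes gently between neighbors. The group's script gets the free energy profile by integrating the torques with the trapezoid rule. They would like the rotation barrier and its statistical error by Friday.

Each torque is a time average from a separate restrained run, so blocking estimates its sampling error. Is that enough? If I were learning a Gaussian process kernel, I would infer one noise variance for histogram values and another for torques, because the noise would also have to cover kernel mismatch, or the length scale could collapse. But this script integrates directly, with no kernel or length scale to learn. I will run it as usual, sum the squared products of trapezoid weight and standard error from minimum to barrier, and report the square root.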